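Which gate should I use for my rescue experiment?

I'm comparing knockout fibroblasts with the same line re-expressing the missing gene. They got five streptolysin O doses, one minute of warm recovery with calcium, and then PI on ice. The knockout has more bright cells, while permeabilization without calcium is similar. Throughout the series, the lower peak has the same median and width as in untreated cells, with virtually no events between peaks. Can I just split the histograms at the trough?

Splitting at the trough is standard, and its weakness is that slightly leaky cells get counted as healed. That matters when the lower peak creeps upward or a population appears between the peaks. In that case you would gate at the top edge of the no-toxin cells.

Your lower peak keeps its untreated position and width, though, and the trough is empty. Repair is behaving as all-or-none, so yes, split there. You also used a short recovery and several doses, so you haven't relied on a single easy challenge that slow cells could pass.

Apply one trough gate to the whole series. Take the bright percentage, P, and that line's no-toxin value, P₀, and plot 100 × (P − P₀)/(100 − P₀) against dose. Then compare knockout and rescue across independent experiments. Your calcium-free result argues against unequal wounding as the explanation.

Reports of intermediate staining vary from lab to lab, so keep checking the lower peak in your repeats, and put an overlay in the figure to show why the gate fits.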